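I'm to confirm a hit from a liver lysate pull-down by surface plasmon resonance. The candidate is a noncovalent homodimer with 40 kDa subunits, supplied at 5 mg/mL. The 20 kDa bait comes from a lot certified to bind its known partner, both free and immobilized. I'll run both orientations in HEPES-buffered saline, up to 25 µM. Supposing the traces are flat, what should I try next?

Anyone would first suspect dead bait, but this lot's activity is certified. What I notice instead is that my target may be packaged differently in the two experiments. A binder only sees exposed surface, so whatever sits against its site makes the target seem missing. RNA in Pseudomonas biofilms is like that: probes barely find it until the DNA shielding it has been partly digested.

My shield could be the candidate's own twin. Lysate may contain lone subunits, while this concentrated stock will be nearly all dimer, whichever protein goes on the chip. I could end up calling a true hit an artifact.

So I'll test the monomer before dropping it. A bait can bind that form alone, probably at the buried interface, though nobody knows how often. I'll amine-couple the candidate with light activation and low density, so that most dimers hang by one subunit. Then I'll try 30–60 seconds of 10 mM glycine, working from pH 3 toward pH 2 and stopping at the mildest pulse that works. If I immobilize 600 response units, about 300 should remain.

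Next I'll reinject bait from 0.05 to 25 µM. To count, binding must rise with concentration, and bait mustn't stick to an unrelated acid-treated protein. I'll drop the hit if the halved surface is blank too, and call it unresolved if I can't verify the halving.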